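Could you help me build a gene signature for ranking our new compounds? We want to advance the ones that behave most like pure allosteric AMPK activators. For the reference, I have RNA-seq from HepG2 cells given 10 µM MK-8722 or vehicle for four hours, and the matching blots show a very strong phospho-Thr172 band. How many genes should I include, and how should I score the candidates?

Normally you would score candidates against your top changing genes, but this reference could reward mitochondrial inhibitors. At 10 µM, MK-8722 can suppress respiration and activate AMPK through AMP. Your intense Thr172 band is a warning of that.

Rebuild the reference first. Test 0.1 to 10 µM under your four-hour conditions, including phenformin to show what stress looks like. Sequence the lowest dose that gives strong phospho-ACC and phospho-raptor while Thr172 stays near vehicle, probably no more than 1 µM. Keep the genes that change reproducibly, and rank candidates by correlation with that profile.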